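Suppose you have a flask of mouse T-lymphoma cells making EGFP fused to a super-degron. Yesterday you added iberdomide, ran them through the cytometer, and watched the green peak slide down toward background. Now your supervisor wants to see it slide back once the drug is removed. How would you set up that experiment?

Start with the dose, because it decides whether your wash succeeds. You'll be tempted by 100 nanomolar or even a micromolar. Do that, and the green climbs at three hours, then sinks by six, even if you wash again. Give ten nanomolar for six hours instead. It works almost as fast with ordinary mouse cereblon, and three hours after washout you're back to around seventy percent, which lasts into tomorrow. Read against washed vehicle cells at three, six and twenty-four hours. If the signal sags, use less drug.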